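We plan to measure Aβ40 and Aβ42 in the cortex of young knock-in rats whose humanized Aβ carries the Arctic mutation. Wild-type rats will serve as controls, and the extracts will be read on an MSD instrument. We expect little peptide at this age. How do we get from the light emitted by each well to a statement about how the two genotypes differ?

A well's signal is converted to concentration using an ordinary human calibrator. Within the working range, write the reading as R = kC, where C is the true concentration and k is how efficiently the sample peptide is detected relative to that calibrator.

Because the Arctic mutation alters the 4G8 epitope and spares that of 6E10, one might deduce that 6E10 must detect more. But sensitivity belongs to the whole assay. In four-month-old homozygous App SAA mouse brain, which contains Arctic Aβ, the V-PLEX 4G8 kit is the more sensitive of the two. That makes it the starting point for rats, where the ranking is unproven.

Next, divide the readings: R42/R40 = (k42/k40) × (C42/C40). Any factor common to both peptides disappears.

Between genotypes, however, k need not cancel, because the peptides differ. Estimate it by adding equal amounts of synthetic Arctic or rodent Aβ40 and Aβ42 to pooled extract: k = (spiked reading − unspiked reading)/concentration added.

So begin with the 4G8 kit, confirm that rat extracts read within range, and report ratios beside concentrations. If k differs, make matching calibrators for each genotype your first remedy.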